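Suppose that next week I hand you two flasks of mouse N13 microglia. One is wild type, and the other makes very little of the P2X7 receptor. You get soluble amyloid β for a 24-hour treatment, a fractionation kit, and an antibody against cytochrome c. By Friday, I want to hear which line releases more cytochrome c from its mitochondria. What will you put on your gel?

Most of you will say the cytosol, since that is where the protein goes. But it needn't stay there. The wild-type cytosol ends up with slightly less than the variant's, even though wild-type mitochondria lose around a third more. You would hand me the wrong winner.

Where is the rest? Much more cytochrome c pellets from the wild-type medium, and the best guess is that the cells ship it out in microvesicles. They might instead be more badly injured, leaking protein and dropping mitochondrial debris. That question is unsettled, and you can answer mine without it.

Plate a million cells per 10 cm dish, treated and untreated for each line, and blot both fractions. Divide each mitochondrial cytochrome c band by its VDAC band, having checked that treatment doesn't move VDAC. A reasonable score is then 100 × (1 − treated/untreated). Call it percentage loss, because breakdown or slower synthesis could add to it. On Friday, bring me those two losses, and pick your winner from them.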